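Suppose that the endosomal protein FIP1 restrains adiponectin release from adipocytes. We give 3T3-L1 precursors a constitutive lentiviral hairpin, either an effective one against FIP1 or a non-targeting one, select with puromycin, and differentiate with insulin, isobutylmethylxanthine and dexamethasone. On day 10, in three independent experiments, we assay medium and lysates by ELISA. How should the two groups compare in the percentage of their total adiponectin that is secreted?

Adiponectin is switched on as 3T3-L1 cells become adipocytes, and at any time some is stored inside them while some has been released. Dividing the amount in the medium by the sum in medium and lysate tells us how readily the producing cells let it go.

Because our hairpin acts from the precursor stage, we might wonder whether the two groups will differentiate equally. A difference there would certainly affect the absolute amounts. However, cells that remain undifferentiated add almost nothing to either part of our fraction, so having fewer or more adipocytes largely cancels out. To overturn the prediction, the knockdown would have to change secretion per unit of adiponectin within the producing cells, strongly and in the opposite direction, and we have no reason to expect that. Infection, selection and induction are shared by both groups.

We therefore expect the FIP1 knockdown cells to secrete a higher percentage of their total adiponectin than the non-targeting controls over the same collection period, leaving a smaller share in the lysate.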